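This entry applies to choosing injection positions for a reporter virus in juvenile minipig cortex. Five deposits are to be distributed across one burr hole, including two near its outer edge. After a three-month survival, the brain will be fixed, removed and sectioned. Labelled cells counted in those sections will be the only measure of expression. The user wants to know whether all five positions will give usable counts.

The usual approach is to spread the deposits out, and its flaw appears when you image through the opening months later. In young minipigs, limited observation shows that lateral sites end up under bone while medial ones stay visible, so hidden label can pass for failed expression. Here, however, the brain leaves the skull before anything is measured, and overlying bone cannot conceal cells in a section. Keep all five positions, avoid the sagittal sinus and cortical vessels, record the locations, and section and count the outer deposits exactly as you do the others.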